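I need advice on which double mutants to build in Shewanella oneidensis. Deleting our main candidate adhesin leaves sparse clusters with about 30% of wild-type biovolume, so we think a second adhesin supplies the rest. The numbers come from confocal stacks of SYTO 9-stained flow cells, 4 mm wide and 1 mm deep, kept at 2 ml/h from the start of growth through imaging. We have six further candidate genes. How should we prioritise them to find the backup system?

At 2 ml/h, your channels experience under 1 mPa, which can leave unattached cells lying on the glass. The 30% may therefore need no second adhesin.

Before building anything, repeat the comparison with a final flush. Raise the flow in spare wild-type channels until drifting stops and biomass plateaus with structures intact. Give every channel that rate and duration, viewing the same fields before and after, then stain with SYTO 9 and propidium iodide. If viable clusters remain, pursue the backup. If they wash away or are dead, they provide no good evidence for one.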